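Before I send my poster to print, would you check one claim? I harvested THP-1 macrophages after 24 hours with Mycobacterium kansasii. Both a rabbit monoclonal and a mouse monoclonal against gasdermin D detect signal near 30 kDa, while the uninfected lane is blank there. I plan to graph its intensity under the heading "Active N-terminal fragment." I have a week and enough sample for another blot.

Run that blot with lysate from LPS-primed, nigericin-treated THP-1 macrophages in the adjacent lane, and graph only the band that travels with its cleavage product. Mycobacterial infection can generate an extra fragment just below the canonical one, and both monoclonals could detect it. Your present signal might therefore be partly or entirely the wrong species. This is not extensively documented, so look for yourself using a long 12% gel run and brief exposure. Since your uninfected lane is blank, plot band/actin. Without the comparison, change the heading to "Approximately 30 kDa GSDMD fragment."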